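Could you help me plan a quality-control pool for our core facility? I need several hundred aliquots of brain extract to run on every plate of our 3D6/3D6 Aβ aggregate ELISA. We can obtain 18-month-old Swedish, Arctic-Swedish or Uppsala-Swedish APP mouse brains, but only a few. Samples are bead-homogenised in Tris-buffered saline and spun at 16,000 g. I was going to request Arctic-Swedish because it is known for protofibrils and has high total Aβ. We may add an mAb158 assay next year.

Make Uppsala-Swedish your leading candidate. The other two lines hold much of their Aβ in dense plaques, whose cores should mostly pellet. Uppsala-Swedish Aβ aggregates rapidly into diffuse deposits, which probably break into fragments that remain suspended at 16,000 g. It can therefore give the most signal despite having less total Aβ and fewer small oligomers. If you needed material soluble at 100,000 g, I would favour the other two.

The evidence covers few lines at one age, and release from plaques is unproven, so pilot all three.

1. Fix the preparation. Bead-homogenise at 1:5 in Tris-buffered saline and spin for one hour at 16,000 g and 4 °C. Disregard published rankings based on dissimilar buffers, spins or antibody pairs.

2. Use equal tissue masses and record each supernatant's volume. Split it, spin one part at 100,000 g and assay both parts in dilution series.

3. Calculate the sedimentable share as 1 − C100/C16, using the dilution-corrected concentrations after each spin.

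4. Multiply the 16,000 g supernatant volume by the dilution factor that reaches your target signal. Choose the line with the largest product, and use that figure to decide how many brains to request. Do not assume any particular fold advantage.

5. If the sedimentable share is high, handle the pool as a suspension. Keep homogenisation constant, avoid further clarification and mix throughout dispensing, or you may lose signal and fill the tubes unevenly.

6. Check that the first and last aliquots agree, and compare fresh with frozen and thawed material. Test long-term storage separately.

7. Reassess the source before adding mAb158. It can stain diffuse deposits poorly and still recognise aggregates in extracts, so test the actual fraction in that assay.

Label the pool with its spin conditions, and do not present its strong signal as evidence of abundant small oligomers.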